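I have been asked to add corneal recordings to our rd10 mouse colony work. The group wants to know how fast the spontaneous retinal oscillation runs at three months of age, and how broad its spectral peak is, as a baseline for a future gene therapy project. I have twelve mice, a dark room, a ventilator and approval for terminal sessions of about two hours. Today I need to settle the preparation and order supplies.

I will use ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally), with 10% ketamine top-ups starting within the hour and no benzodiazepines. Urethane would be easier to maintain, but in rd1 it slows the rhythm from 10-15 Hz to about 7-8 Hz and shrinks the peak's width from around 5 Hz to 1 Hz. Ketamine/xylazine preserves the frequency seen in isolated retina. My baseline should describe the disease, so I cannot risk that distortion. The evidence is thin and may not transfer exactly to rd10, where I expect about 5 Hz, so I will check against isolated retinas.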